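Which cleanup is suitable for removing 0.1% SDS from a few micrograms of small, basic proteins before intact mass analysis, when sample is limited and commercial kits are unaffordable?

Unless these are histones, I'd use salt-assisted acetone precipitation at neutral to mildly acidic pH. It is cheap, stays in one tube, and is easier than recovering an invisible interface from a chloroform extraction.

1. Keep the sample to about 20 to 50 µL in a low-bind tube. Neutralize alkaline buffers, since acetone at high pH can add covalent +98 Da adducts even in the cold, a concern with lysine-rich proteins.
2. Add NaCl to about 100 mM, which makes precipitation much more reliable.
3. Add four volumes of fresh, cold acetone and leave at −20 °C for an hour, avoiding overnight incubation.
4. Spin at 16,000 g for 15 minutes with the hinge outward so you know where the pellet is. Pipette off the liquid and keep it until recovery is confirmed.
5. Wash gently twice with 200 µL cold acetone, respinning each time, and air-dry briefly.
6. Dissolve in 5 µL ice-cold 80% formic acid, immediately dilute tenfold to limit formylation, and desalt online on C4 or C8.

Try it first on 2 µg of cytochrome c or lysozyme in the same buffer. Peaks at +266 Da mean SDS remains and more washing is needed.

For histones in basic SDS buffer, acetone can lose H1, so replace steps 2 and 3 with one-third volume of 100% (w/v) trichloroacetic acid and 30 minutes on ice. Spin cold and keep the acetone washes. Recovery from a few micrograms is uncertain, so test a histone standard first.

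Methanol/chloroform/water is the better choice if SDS persists, lipids are present or acetone adducts appear, although handling losses are more likely and some histones recover poorly. Avoid relying on dialysis or reversed-phase tips alone, since both remove protein-bound SDS poorly.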